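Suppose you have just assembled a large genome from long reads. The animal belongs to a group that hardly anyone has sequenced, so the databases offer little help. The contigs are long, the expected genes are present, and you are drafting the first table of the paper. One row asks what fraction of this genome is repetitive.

Most people would run RepeatModeler, then RepeatMasker, and copy out the total. But those tools chiefly catch interspersed elements and short motifs, so they can miss most long tandem arrays. That might cost you a quarter of the assembly or almost nothing. Evidence is sparse, so measure it. Hardmask the interspersed repeats in a copy, run Tandem Repeats Finder on it, and merge its intervals with RepeatMasker's. Divide the merged length by assembly length, and softmask the original with those same intervals. Treat class percentages as dependent on your pipeline, even when another gives a similar interspersed total.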